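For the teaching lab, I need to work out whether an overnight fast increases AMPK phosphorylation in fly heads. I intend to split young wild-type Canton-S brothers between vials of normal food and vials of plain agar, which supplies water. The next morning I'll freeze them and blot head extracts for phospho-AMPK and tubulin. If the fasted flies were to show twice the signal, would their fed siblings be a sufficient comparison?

The misleading twofold rise I know of in male heads comes from expressing a hairpin with nSyb-Gal4, whether or not it targets a fly gene. That is why knockdowns need a driven non-targeting line. These Canton-S flies express no transgene, so the issue doesn't arise, and food is the only thing I'm changing.

Fed siblings are the right control. I'll assign flies to several vials per condition, freeze both groups at the same hour, and compare phospho-AMPK over tubulin on shared blots. I'll read a consistent increase as a response to fasting.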